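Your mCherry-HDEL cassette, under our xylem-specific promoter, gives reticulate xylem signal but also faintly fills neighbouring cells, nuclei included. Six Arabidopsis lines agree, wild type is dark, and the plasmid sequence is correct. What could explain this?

My best bet is a cytosolic mCherry pool moving through plasmodesmata, which would recur in every line. Promoter leakage would give neighbours a reticulate pattern with dark nuclei. The likely sources are:

1. Translation starts downstream of the signal peptide, at mCherry's own ATG or Met10, even with a correct plasmid. Remove that ATG, change Met10 to leucine and strengthen the intended start context, though this fix is unproven.
2. ER import is inefficient or overloaded. Try a proven plant signal peptide, such as basic chitinase, and weaker expression.
3. Dying xylem releases the protein. Suspect this if the halo appears only beside maturing vessels.

Check young, living xylem first, then compare start-site and signal-peptide variants by sparse infiltration in N. benthamiana. If spreading persists, use H2B-mCherry or a triple fluorophore. Meanwhile, score only cells with a perinuclear ring and dark nucleus. The halo could hide weak expression, so confirm the boundary with ER-targeted CFP or YFP under the same promoter.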